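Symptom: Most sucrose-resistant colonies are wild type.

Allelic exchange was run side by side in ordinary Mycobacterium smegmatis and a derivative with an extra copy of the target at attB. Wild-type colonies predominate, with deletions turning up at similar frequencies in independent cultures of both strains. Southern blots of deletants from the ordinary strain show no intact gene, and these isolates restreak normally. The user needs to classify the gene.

Score it as nonessential under these conditions. Replacing the integrated copy with an empty vector is needed when deletions appear exclusively in the merodiploid, because failed recovery leaves viability unanswered. Here the ordinary strain has already yielded verified, growing nulls, so that replacement would add nothing. An excess of wild type can simply reflect recombination favoring one homology arm.

Freeze independent deletants, report the colony counts and measure growth against the parent. If a phenotype emerges, complement it in the usual way.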